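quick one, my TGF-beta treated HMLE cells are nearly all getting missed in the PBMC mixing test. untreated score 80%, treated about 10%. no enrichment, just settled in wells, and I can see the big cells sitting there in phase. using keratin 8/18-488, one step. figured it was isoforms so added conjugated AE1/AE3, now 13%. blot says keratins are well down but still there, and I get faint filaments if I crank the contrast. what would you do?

I'd amplify the keratin signal. Your blot and faint filaments suggest that EMT has pushed keratin below what a direct conjugate can detect, and AE1/AE3 barely helping argues against isoforms. When the protein is scarce, even a broad pool of conjugates can leave most cells too dim to score. Indirect staining is brighter because several fluorescent secondaries bind each primary.

1. Switch to unconjugated mouse IgG1 keratin 8/18 plus AE1/AE3 overnight at 4°C, followed by a highly cross-adsorbed Alexa Fluor 647 anti-mouse IgG1 secondary at about 1:500 for an hour. You should gain severalfold in signal, with less autofluorescence than at 488. Use a CD45 conjugate of another subclass, such as the IgG2a clone 5B1, in another channel. An IgG1 clone such as HI30, or a general anti-mouse secondary, would put leukocyte signal into the keratin channel. If you only have those, add the CD45 conjugate afterwards, following a mouse serum block.
2. Reset exposure and threshold using treated cells and PBMC-only wells. A cutoff chosen on bright untreated cells will reject dim ones. Try this on your existing images today if you have a PBMC-only control, as it may recover some for free.
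3. If they are still dim, use an HRP secondary and tyramide. Quench endogenous peroxidase, dilute the primary further and start with 5 to 10 minutes of development. Background rises too, so titrate against PBMCs.

For the next run, label the HMLE cells with a fixable CellTrace dye in a spare channel before mixing. That gives you a true denominator and separates cells that are lost from cells that are present but unscored. Run treated, untreated and PBMC-only wells with the old and new stains side by side, plus a control without keratin primaries. Choose the condition that finds the most dye-positive cells at an acceptable false-positive rate. Some of those big cells may also be failing a size or shape gate, so check that if scoring is automated.

Amplification cannot reveal cells that have lost keratin entirely. If tyramide still leaves many negative, add a second marker such as EGFR or N-cadherin, after checking it on your treated cells, and score cells that are positive for either marker and negative for CD45. I wouldn't use vimentin to find them, because PBMCs express it too, and EpCAM is likely to have fallen along with keratin.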